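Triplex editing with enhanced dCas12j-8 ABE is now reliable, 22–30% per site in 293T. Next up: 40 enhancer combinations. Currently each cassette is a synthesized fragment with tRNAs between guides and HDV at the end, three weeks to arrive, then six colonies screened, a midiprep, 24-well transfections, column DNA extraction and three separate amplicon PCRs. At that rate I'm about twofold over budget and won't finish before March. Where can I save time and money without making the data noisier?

Your biggest saving is to stop synthesizing whole cassettes. You can probably drop the tRNAs and HDV, since enhanced dCas12j-8 editors can use plain repeat and spacer arrays in 293T despite the inactive RuvC site. Three repeat-spacer units and a terminator come to about 175 bp plus cloning ends, so build them by Golden Gate from annealed oligos in a U6 dropout backbone. That takes about a week, and recurring guides can be reused.

Pick two colonies, sequence one and hold the other in reserve. Replace midipreps with low-endotoxin minipreps at matched concentrations.

Move to 96-well plates, starting with about 15,000 cells and 100 to 150 ng DNA per well. Use master mixes and skip the edges. At 72 hours, lyse in 50 µL proteinase K buffer, heat-inactivate and use 2 µL per PCR. Multiplex the three amplicons if they amplify evenly, or otherwise pool them before indexing. Aim for 10,000 reads per site.

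Keep three independent transfections, with your current triplex and a negative control on every plate. Hold each guide's array position constant where possible, since position can affect activity.

Before ordering all 40, compare a plain version of your triplex with the current cassette and a mix of the three single guides, at equal total guide DNA. If only the plain array trails, try another spacer order, a terminal repeat or HDV before restoring the tRNAs.

While the oligos ship, run your existing triplex through both workflows and compare means and scatter. If assembly proves troublesome, order all remaining cassettes at once. Cotransfecting single-guide plasmids is cheaper still when combinations share a few guides, but guide dosage per cell will vary more.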